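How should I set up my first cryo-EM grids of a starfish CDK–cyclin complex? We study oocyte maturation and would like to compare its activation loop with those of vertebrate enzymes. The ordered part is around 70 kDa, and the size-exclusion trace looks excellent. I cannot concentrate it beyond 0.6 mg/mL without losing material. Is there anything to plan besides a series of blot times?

Plan for preferred orientation. Some members of this family show almost exclusively one face in ice, however good their chromatography, and the reconstruction comes out smeared. Blot times may not fix that. Detergent often needs concentrations you cannot reach, and a tilted stage recovers only part of the lost information.

Get the lysine-rich cryo-EM additive peptide before your session. It has 21 residues, carries a charge near +4 and resembles the amino-terminal end of cyclin B1. Add it on ice to a final 200 µM, with your protein at just 0.4 mg/mL. Apply 4 µL to plasma-cleaned holey gold grids, blot for 1–2 seconds and plunge. Make peptide-free grids too, since support for the approach is limited and your species may behave differently.

Most importantly, process a minimum of 500 movies from each through to 3D before the big collection. Compare orientation plots and directional resolution, and choose grids with diverse views and no streaks. If the plain grids pass, use those. Otherwise, remember that extra density near your activation loop could be additive.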